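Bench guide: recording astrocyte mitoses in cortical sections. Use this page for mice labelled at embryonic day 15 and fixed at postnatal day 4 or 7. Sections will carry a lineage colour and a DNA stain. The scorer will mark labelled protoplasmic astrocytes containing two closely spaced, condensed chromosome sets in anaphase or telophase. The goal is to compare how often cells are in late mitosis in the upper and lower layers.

Close pairs cause trouble when two interphase sister nuclei are taken as a new division. Such doublets stay common in postnatal mouse cortex while proliferation declines, and EdU or Ki67 is then needed to measure it. This protocol scores anaphase and telophase figures, which show mitosis under way at fixation, so ordinary counting is valid.

1. Follow each figure through the image stack. This confirms its stage and that both chromosome sets belong to the labelled cell.
2. Record one fresh mitosis per figure. The two sets come from a single event, which counts whether or not the cytoplasm would later have split.
3. Assign the figure to a layer using the same boundaries in every section, so that animals can be compared.
4. Count all labelled protoplasmic astrocytes in the same volume, taking each mitotic cell as one. This allows for layers holding different numbers of cells.
5. Divide figures by total cells for each animal and layer group, and use those late-mitotic fractions for the comparison.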